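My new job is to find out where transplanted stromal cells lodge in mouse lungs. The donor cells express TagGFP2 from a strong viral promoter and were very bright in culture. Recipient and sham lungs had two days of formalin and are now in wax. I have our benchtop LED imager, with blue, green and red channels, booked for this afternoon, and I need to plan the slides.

Those donors are full of TagGFP2, so enough fluorescence may have outlasted embedding for our widefield imager. Antibodies would cost two days, and hot retrieval could erase that remnant. Today I'll just dewax, rehydrate, mount with DAPI and look for green cells clearly above sham background at equal exposure. I'll keep neighbouring sections to immunostain if the signal is faint, missing or uncertain. Brightness in culture guarantees nothing, and other labs have had mixed luck, so I'll also compare both readouts on a lung known to contain donor cells.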